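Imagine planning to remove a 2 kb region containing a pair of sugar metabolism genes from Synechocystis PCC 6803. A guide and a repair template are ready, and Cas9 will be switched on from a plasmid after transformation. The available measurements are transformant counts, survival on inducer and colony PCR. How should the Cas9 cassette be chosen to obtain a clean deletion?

An edited colony must first survive carrying uninduced Cas9 and then be edited. Transformant counts reflect only the first requirement. Adding a degradation tag limits leak and permits easy edits, but can fail on a 2 kb deletion, probably by leaving too little induced Cas9. It follows that minimizing expression is insufficient. Use untagged Cas9 behind Ptrc, its full leader and riboswitch B, a versatile though incomplete answer to both requirements. Induce on 0.25 mM theophylline. Since killing does not measure editing, choose colonies by PCR for loss of the wild-type allele.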